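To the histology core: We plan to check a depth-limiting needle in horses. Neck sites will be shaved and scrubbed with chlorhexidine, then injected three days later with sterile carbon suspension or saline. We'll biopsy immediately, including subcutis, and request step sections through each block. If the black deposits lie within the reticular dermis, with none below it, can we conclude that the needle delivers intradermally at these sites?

One would ordinarily ask whether a deeper deposit had been missed, but you are including subcutis and sectioning right through.

Your controls do get a fairly vigorous preparation, which matters whenever preparation can generate the same finding as treatment and so obscure it. Shaving and scrubbing can leave horse skin with microscopic ulcers and inflammation three days on, despite a healthy appearance. We may well see that on your slides, and it would undermine a claim about epidermal safety.

Your readout, though, is the position of carbon. A surface ulcer can neither create a black deposit in the deep dermis nor conceal one beneath it. So yes, that result would support intradermal delivery. Keep your preparation and timetable, and send the biopsies in formalin. We'll cut perpendicular to the surface and report which layers contain pigment.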